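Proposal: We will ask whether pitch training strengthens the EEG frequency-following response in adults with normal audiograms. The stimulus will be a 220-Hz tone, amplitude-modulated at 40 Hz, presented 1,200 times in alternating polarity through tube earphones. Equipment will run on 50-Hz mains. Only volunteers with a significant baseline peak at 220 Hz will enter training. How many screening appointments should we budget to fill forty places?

Review: Hearing loss is the obvious threat to recruitment, but the normal audiograms largely dispose of it. My concern is that eligibility is decided by searching only part of the space where a positive could lie. Whatever falls outside such a search is counted as absent, and the output gives no warning. In proteomics, a search permitting only two uncut sites per peptide misses much of a rapid digest, simply because the correct sequences are never considered.

Your unconsidered candidates are the sidebands, 180 and 260 Hz, which are physically present in the tone. You could turn away real responders, pay for needless screening, and assemble a cohort that exaggerates how uniformly people follow the carrier.

Some healthy listeners have a detectable response only at a sideband, possibly because neural sources cancel at the carrier. Please count a response at any uncontaminated component. Neither sideband is a harmonic of your mains, so specify all three frequencies in advance. Subtract the polarity averages, use a window holding whole cycles of each target, and test each against neighbouring bins at 0.05/3. Include a clamped-tube run, since leakage contains sidebands too. The gain will probably be modest, so pilot this rule and divide forty by its pass rate to budget the appointments.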